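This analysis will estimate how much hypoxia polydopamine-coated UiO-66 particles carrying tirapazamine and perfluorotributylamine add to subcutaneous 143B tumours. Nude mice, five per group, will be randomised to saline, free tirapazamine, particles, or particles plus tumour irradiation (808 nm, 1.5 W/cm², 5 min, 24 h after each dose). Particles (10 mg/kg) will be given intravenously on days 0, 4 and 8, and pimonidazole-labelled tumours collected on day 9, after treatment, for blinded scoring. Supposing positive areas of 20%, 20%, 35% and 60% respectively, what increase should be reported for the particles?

Let's put up the four values and ask which comparison isolates the particles. Saline gives 20%, free tirapazamine 20%, particles 35%, and particles with light 60%.

Could the laser itself create hypoxia? At 1.5 W/cm² it can warm tissue, and polydopamine adds much more heating, potentially damaging vessels just before collection. Without a laser-only group, we cannot divide that effect between light alone and its interaction with the particles. But the 35% group was never irradiated, so this contributes nothing to its difference from saline.

Could tirapazamine distort the pimonidazole signal by killing hypoxic cells or disturbing perfusion? It would have to shift the positive area by many points to matter, and the free drug shows no net shift. Particle delivery could strengthen its action, but any resulting hypoxia is part of the formulation's effect.

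We should report an increase of 15 percentage points in pimonidazole-positive area, from 20% to 35%, or 1.75-fold, for the complete particles on day 9, with its confidence interval. Separately, irradiation adds 25 points in particle-treated tumours, making 40 points over saline for the combined treatment.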